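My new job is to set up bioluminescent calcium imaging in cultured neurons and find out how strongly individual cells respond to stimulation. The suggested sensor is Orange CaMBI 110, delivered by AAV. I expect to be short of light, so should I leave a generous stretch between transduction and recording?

Extra days could cost me the cells I need. Neurons overexpressing this sensor develop fluorescent puncta, and those cells barely glow and don't answer a stimulus.

If I were tied to it, I'd record on day 4 after transduction, drop punctate cells by fluorescence before seeing responses, and report the proportion dropped. That timing comes from mouse neurons given high-dose AAV, where aggregation is extensive by day 5, and may not transfer.

But I'm free to choose. BRIC gives bigger responses without puncta under matching conditions, so I'll use it with 100 µM diphenylterazine.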